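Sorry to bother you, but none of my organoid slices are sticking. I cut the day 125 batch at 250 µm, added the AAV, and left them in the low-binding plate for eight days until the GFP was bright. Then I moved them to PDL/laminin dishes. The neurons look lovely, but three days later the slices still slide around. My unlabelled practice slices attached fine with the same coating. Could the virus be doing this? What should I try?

The eight days in the low-binding plate are a much likelier cause than the virus. Slices floated for even a few days can stop sticking, possibly because their cut faces heal over. If your practice slices were plated soon after cutting, that would explain the difference. AAV toxicity is unlikely with such healthy neurons.

Recutting may rescue these, though it's unproven, so keep any whole organoids in reserve. Trim an edge or halve each slice with a sterile blade, then put it straight onto fresh PDL/laminin with the new cut against the dish. Barely cover it with medium overnight, keep it well humidified, then top up gently and leave it for two days. Try a few first. If they still slide, hold them under a thin drop of Matrigel, set for about 20 minutes at 37°C before adding medium.

Next time, add the AAV to whole organoids 48 hours before slicing, which labels cells near the rim. Plate 1 to 3 hours after cutting and let the GFP come up in place. You can also plate fresh slices, allow two or three days for attachment, then add the AAV. Alternatively, give fresh slices a couple of hours with the virus in a small volume and plate them that day.

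To check the cause, plate fresh slices with and without AAV, and float some without virus for eight days before plating. If only the floated ones fail, it's the delay. If the fresh AAV slices fail too, try a three to tenfold lower dose.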